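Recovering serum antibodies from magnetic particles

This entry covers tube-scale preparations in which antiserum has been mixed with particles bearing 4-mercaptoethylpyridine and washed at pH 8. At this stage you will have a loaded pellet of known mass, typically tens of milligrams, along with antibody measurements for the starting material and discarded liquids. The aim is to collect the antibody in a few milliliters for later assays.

1. Start with 0.5 M total acetate, pH 4. In thick suspensions it frees roughly three quarters of the antibody, whereas 50 mM leaves most attached, even when made more acidic.
2. Mix for ten minutes at about 20 mg/mL of particles, because tripling that density drops release to around half.
3. Repeat if yield outweighs dilution, since fresh buffer recovers more.
4. Check 0.05–1 M at your working density by antibody assay and gel, because outcomes across laboratories are mixed. Settle on the lowest sufficient strength, as purity declines with rising acetate.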